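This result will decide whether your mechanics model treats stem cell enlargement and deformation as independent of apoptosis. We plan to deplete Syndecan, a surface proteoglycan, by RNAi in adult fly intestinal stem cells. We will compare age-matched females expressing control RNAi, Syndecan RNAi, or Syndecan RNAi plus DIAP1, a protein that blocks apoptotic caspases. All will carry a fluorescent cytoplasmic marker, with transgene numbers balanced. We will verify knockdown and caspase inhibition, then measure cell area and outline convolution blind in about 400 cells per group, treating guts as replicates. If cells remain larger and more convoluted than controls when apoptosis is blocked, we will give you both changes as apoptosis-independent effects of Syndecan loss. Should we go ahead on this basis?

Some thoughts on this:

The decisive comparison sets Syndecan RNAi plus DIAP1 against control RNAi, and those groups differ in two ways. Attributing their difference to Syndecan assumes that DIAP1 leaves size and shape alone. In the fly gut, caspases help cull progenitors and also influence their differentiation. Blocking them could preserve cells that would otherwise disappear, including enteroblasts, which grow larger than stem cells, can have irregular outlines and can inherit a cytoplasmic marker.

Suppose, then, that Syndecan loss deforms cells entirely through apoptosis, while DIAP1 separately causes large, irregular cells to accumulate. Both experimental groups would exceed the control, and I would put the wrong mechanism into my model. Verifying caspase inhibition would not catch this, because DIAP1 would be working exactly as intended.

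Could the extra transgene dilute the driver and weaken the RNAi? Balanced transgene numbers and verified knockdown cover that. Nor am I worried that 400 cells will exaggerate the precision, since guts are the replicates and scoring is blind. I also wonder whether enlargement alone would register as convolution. Pure magnification would leave a dimensionless shape measure unchanged, but a cell growing among packed neighbours need not keep its shape. It might round up, or it might spread into the gaps between them, and geometry does not choose between these. The answer has to come from what experiments on these cells have found: larger ones tend to be more convoluted whatever their genotype, and DIAP1 alone can enlarge them. The evidence is limited and the cause unknown, but enlargement by DIAP1 could thus pass for persistent deformation too. Plotting convolution against area within each group would show whether that applies here.

Go ahead only after adding control RNAi plus DIAP1, with transgene numbers balanced, and judge Syndecan RNAi plus DIAP1 against that group. Compare area first, then compare convolution among cells of similar size. I am sure that the original three groups cannot separate these explanations, and I will model each change as independent of apoptosis only if it exceeds the DIAP1 baseline.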